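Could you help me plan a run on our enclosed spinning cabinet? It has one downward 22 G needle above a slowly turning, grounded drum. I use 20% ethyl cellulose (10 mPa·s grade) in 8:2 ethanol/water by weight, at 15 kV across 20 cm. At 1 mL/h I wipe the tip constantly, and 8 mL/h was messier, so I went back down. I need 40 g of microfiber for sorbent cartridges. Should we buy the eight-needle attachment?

Before buying anything, try your single needle at 100–150 mL/h. This solution spins badly near 10 mL/h and then recovers, so you turned back in the worst range. Fast flow probably outruns drying at the tip, whereas eight slow needles would each still clog.

Confirm that the cabinet's exhaust can handle substantial ethanol vapor, or work in a fume hood, and check that the pump tolerates the back pressure. Run 10, 30, 60, 100, and 150 mL/h for ten minutes each, continuing through any sputtering. Near the top, the cone should withdraw into the needle while a steady jet emerges. That appearance is normal.

Vacuum-dry and weigh each sample, then inspect it by electron microscopy. Keep the fastest rate that repeatedly gives steady jetting and separate, bead-free fibers. Expect porous microfibers, more uniform than your present ones, and a batch finished in hours.

The mats will be weaker. The evidence also rests on one formulation and apparatus, so confirm the window on your drum and check that the mat peels off intact.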